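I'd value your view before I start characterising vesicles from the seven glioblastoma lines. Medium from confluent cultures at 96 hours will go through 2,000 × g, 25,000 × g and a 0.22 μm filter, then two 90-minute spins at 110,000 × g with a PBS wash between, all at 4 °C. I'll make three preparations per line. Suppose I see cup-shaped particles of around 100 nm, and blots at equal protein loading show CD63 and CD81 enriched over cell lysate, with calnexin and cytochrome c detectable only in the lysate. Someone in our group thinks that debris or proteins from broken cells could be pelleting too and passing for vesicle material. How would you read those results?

I'd read those as good preparations enriched in small extracellular vesicles, with no sign of meaningful contamination from broken cells.

Could debris be passing for vesicles? Some cells will certainly die in a confluent culture over 96 hours. But the 2,000 × g spin removes cells and large fragments, the 25,000 × g spin and filter remove most organelles and larger particles, and the wash reduces soluble protein. If small fragments still made up much of the pellet, I'd expect calnexin from endoplasmic reticulum, and perhaps cytochrome c from mitochondria. You see both in the lysate and neither in the pellets at equal loading. Bulk debris would also dilute CD63 and CD81, whereas yours are enriched.

The particles fit too, since 100 nm is the right size and the cup shape is how vesicles commonly collapse during drying. With that pattern across three preparations per line, I'd go ahead with the characterisation and describe them as CD63- and CD81-positive small extracellular vesicles.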